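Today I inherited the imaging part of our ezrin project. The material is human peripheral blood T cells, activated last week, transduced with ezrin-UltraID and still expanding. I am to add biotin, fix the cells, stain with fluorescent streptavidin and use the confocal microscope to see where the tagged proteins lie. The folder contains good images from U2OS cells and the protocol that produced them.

Expanded primary T cells can show no detectable UltraID labeling after 10 minutes at 50 µM biotin, even with a sound construct. That problem precedes detection, so I should expect it under a microscope too. If I copy the U2OS pulse and turn up the gain, I may just photograph mitochondrial carboxylases.

I'll therefore make 500 µM for 16 hours my first condition. Tagged proteins can wander overnight, so I also want a 2-hour sample, plus 50 µM versions of each. I don't know of an established minimum for imaging, and I'll let those slides decide.

Biotin-free medium is tempting for a darker background, but stressed cells would defeat the purpose. They stay in their current medium, and I'll wash repeatedly before fixation so that free biotin cannot tie up the stain.

For comparison I need unsupplemented, untransduced and inert-fusion cells, equally activated and imaged at identical settings. I'll keep the gentlest treatment that stands out from them, once I've checked viability, CD69 and cytokines.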